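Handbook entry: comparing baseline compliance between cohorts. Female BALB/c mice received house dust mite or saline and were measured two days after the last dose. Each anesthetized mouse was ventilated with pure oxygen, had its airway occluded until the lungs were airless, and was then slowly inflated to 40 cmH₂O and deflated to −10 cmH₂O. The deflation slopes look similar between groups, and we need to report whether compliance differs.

1. Check the starting state, because oscillometry and partial loops on air-filled lungs can miss a compliance loss of about a third after mite exposure. These lungs started airless and covered the full range, so that concern does not apply.
2. Compare the existing slopes as usual, using one pressure window throughout so that they are comparable. No additional maneuver is needed.
3. Report the difference in full-range compliance with its confidence interval. Take a null result at face value within that interval, because this maneuver is sensitive to the deficit.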